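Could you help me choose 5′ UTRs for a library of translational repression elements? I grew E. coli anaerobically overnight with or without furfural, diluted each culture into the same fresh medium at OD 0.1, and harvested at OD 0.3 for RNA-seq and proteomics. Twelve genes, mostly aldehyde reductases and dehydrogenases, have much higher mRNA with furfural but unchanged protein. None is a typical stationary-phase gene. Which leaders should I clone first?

Hold off on cloning, because these leaders may repress nothing. A third of your harvested biomass came from the overnights. Fermenting controls can accumulate acetaldehyde and induce aldehyde-clearing enzymes, while treated overnights remove furfural and relax. Your control may therefore have inherited more of these proteins, hiding real induction. Neither matched media nor the absence of stationary-phase genes excludes this.

Measure the twelve proteins in each overnight separately. Then repeat using precultures kept exponential for about eight doublings, maintaining furfural exposure. Clone leaders only where protein still fails to follow mRNA.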